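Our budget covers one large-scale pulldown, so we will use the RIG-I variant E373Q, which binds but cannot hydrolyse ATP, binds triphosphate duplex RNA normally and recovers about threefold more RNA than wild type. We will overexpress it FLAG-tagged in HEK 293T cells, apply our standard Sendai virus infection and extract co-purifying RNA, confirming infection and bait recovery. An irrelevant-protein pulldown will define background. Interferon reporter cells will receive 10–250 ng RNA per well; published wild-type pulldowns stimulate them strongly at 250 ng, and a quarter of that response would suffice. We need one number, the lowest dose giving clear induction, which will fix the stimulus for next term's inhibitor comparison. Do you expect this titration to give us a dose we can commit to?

On the simplest arithmetic, the titration looks adequate. If E373Q captures as much viral RNA as wild type and all the extra material is inert, each nanogram is a third as potent. With a roughly proportional response, that narrowly clears your requirement of a quarter. But a third is a lower limit only if viral RNA recovery holds up, so it matters why the variant recovers more.

RIG-I uses ATP hydrolysis to let go of unsuitable RNA, including host duplexes that lack a triphosphate end. A variant that binds ATP without hydrolysing it should stay on those RNAs, especially the abundant double-stranded regions of ribosomal RNA. Normal binding to a purified triphosphate duplex does not show that it will find that ligand amid a vast excess of competitors. Host RNA could therefore replace viral RNA on the bait as well as add to it. Overexpression might leave some bait free, but a cell has millions of ribosomes, so you cannot count on that. Merely halving viral recovery would leave a sixth of wild-type potency, making your top dose equivalent to about 40 ng.

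Retention on host RNA can also make the variant signal before infection. Any resulting antiviral state could reduce Sendai replication and the supply of ligand, although that effect may be modest in 293T cells. Nor should you expect the host RNA to make up the loss, since once extracted it meets the reporter cells' normal RIG-I, which should largely ignore it.

Your controls would not warn you. Infection could be confirmed, bait recovery excellent and RNA yield far above the irrelevant-protein background, because the host RNA really is bound to RIG-I. Wild type would yield less, but a five-dose triplicate titration needs only about 1.5 µg, and what counts for next term is the amount of stimulatory activity in the tube.

So I would not expect the E373Q titration to give a dependable dose, and there is a substantial risk of no clear induction even at 250 ng. Spend your one pulldown on FLAG-tagged wild-type RIG-I and keep the planned dose range. Because the resulting number will belong to that preparation, freeze single-use aliquots of the same RNA for the inhibitor comparison.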